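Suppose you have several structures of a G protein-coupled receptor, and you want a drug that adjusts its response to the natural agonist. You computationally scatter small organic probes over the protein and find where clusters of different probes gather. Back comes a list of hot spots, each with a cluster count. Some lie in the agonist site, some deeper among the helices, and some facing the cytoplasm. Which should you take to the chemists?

Take the ones that rank highly within their own structure. You may have learned that an FTMap hot spot needs 16 clusters to be druggable, but that rule belongs to soluble proteins. In these receptors, 7 to 13 can be enough for a potent allosteric ligand. The likely reason is partly competition: clusters are limited, and agonist and lipid sites claim their share.

So map just the seven helices, with side chains completed, using both FTMap and FTSite. Write down each program's three leaders and merge the lists. Next, look for a cavity whose probes are divided among hot spots roughly 5 Å apart. Add them together, and include the cavity if its total reaches the top three, remembering that this step is the least tested. Repeat for every conformation, since passing once is sufficient, and flag the agonist and lipid sites.

Check your workflow on receptors whose modulator sites are known. We do not know how often it yields false positives, and it is unreliable where protein meets membrane.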